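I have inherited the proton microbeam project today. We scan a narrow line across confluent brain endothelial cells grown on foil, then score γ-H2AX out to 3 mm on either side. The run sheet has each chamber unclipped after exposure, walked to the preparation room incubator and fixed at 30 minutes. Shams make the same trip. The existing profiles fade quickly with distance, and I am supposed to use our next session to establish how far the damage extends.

I should leave each chamber clamped, warm and still until it is fixed, with no medium change. That costs beam time, but the walk could be shortening the very range I am measuring.

My instinct says stirring would spread the signal farther. However, the cells appear to regenerate it from neighbour to neighbour through ATP and calcium signalling. Mixing probably sweeps the messengers out of the still layer above them and weakens that relay. Our travelling shams cannot reveal this, because they have no radiation signal to lose.

I need a heater for the mount and permission to fix there. To interpret the older profiles, I will also run walked chambers, giving each handling group its own shams and fixing everything at 30 minutes. Excess is the percentage of positive nuclei minus the sham percentage. Bias is stationary excess minus walked excess, over a band I am choosing now: 1.5–3 mm.

The evidence for this effect is thin, so I cannot borrow a correction factor. Meanwhile, I will label the old profiles as probable underestimates.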